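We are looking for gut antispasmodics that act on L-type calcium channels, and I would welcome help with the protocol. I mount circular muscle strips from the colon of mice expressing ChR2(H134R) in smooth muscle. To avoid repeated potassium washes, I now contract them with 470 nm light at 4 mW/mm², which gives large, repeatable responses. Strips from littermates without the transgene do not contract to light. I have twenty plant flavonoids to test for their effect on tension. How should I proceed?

The figure that stands out is 4 mW/mm². In arterial muscle, light that bright produces nearly full force despite L-type block, apparently because calcium enters through ChR2 itself. A good antispasmodic could look useless. ChR2 also carries protons, and prolonged bright exposure makes cells alkaline. Your littermate strips cannot reveal either effect, since both require ChR2.

The calcium explanation rests on pharmacology, and arterial thresholds may not transfer to colon, so let your own strips determine the setting.

1. Measure irradiance where the strip hangs. Make sure output is steady down to 0.01 mW/mm², using neutral density filters if needed.

2. Record tension from about 0.01 to 7 mW/mm², with closely spaced points below 0.2. Allow about seven minutes per exposure and check that the response has settled.

3. Repeat the series in 1 µM nifedipine, confirming that it nearly eliminates the KCl response. This second curve is the essential one, because it shows how much force escapes complete block.

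4. Fit each curve to T = Tmax/[1 + (EL50/I)^s], where I is intensity, EL50 is the half-maximal intensity and s is the slope. Compute 1 − T(nifedipine)/T(control) across the range.

5. Treat the highest intensity giving about 95% block as your upper limit, and work below it even if you give up most of the force. Go above 0.1 mW/mm² only if intracellular pH proves stable.

6. Test the flavonoids on fresh strips, with vehicle and nifedipine controls in every session. If much contraction survives nifedipine, dim the light further. Check that your compounds tolerate the illumination too.

7. Confirm promising compounds with calcium current recordings, since drugs acting on other steps of contraction can also weaken the response to dim light.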